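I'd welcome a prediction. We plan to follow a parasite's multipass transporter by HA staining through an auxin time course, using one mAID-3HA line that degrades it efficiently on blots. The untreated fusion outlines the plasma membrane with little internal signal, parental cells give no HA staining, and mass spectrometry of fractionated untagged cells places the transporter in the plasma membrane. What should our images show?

Antibody background is the usual fear, but your blank parental cells dispose of that.

You are also letting one fusion speak for the natural protein, and extra material can interfere with delivery. With mAID-3HA, most of a transporter can collect near the nucleus, probably in the Golgi, despite normal growth and a terminus that accepts small tags. A time course would then record loss from the wrong compartment. That is why an unknown location should come from a separate small-epitope line.

Such an error requires the fusion and the native protein to be in different places. Yours are both in the plasma membrane, and the native assignment owes nothing to a tag. One line is sufficient when it agrees with independent evidence like this.

Expect the surface outline to fade in auxin and persist without it. Run the time course with the line you have, and read the fading as loss from the transporter's real site.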